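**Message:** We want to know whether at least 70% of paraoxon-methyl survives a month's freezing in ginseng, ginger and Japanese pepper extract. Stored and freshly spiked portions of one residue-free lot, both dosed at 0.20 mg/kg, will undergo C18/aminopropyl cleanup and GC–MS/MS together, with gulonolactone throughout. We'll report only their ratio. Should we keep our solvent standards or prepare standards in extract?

**Reply:** Reading a complex sample against clean standards invites error, since accompanying substances can cut the response. Here paraoxon-methyl, like fenchlorphos oxon, can read about half its true level instead of high, possibly through matrix and protectant acting together.

To change your answer, though, suppression would have to differ between the portions. Yours share a lot, a cleanup and a run, and this compound's apparent recovery is steady from 0.02 to 0.3 mg/kg. Halving both readings leaves their ratio alone.

Keep the solvent standards. Divide the stored mean by the fresh mean, and compare that with 0.70.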